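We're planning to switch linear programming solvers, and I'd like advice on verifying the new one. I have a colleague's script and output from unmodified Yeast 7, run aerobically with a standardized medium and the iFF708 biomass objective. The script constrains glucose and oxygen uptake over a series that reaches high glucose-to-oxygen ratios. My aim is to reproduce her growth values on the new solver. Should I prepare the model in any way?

Use the model exactly as she did, with every reaction bound unchanged. When the aim is to predict real growth in this setup, you should block the mitochondrial aspartate transport reaction `r_1117`, because a high-flux loop through it inflates growth at high glucose-to-oxygen ratios despite both uptake constraints. Your target, however, is her output. That comparison requires identical models and makes no claim about living yeast. Closing the reaction would create a difference that you could mistake for a solver fault.

Load her model file and apply the same medium, objective, ATP maintenance and uptake bounds. Change only the solver, matching the numerical tolerances where you can. Run each condition, confirm an optimal status, and compare your growth value with hers, allowing for those tolerances. Judge agreement by the objective value, since different internal flux distributions can share one optimum.

A correct solver should reproduce her values across the series, including any inflated ones. Leave `r_1117` open and run her script.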